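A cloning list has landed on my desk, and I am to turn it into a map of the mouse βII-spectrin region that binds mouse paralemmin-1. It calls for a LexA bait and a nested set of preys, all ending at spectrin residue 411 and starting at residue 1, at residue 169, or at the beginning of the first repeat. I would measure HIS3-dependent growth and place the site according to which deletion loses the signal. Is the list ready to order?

The start at 169 catches my eye, because it removes the first calponin-homology domain but keeps the first helix of the second, CH2. That helix suppresses the signal with paralemmin-1, possibly by helping to mask the site. I should expect nothing from 1–411 and only weak growth from 169–411, and the next deletion jumps over CH2 altogether. The series skips the strong fragment, so I could end up calling the interaction marginal.

The missing start is 185, just past the helix. I will run 185–411 directly beside 169–411, with empty bait vector controls for both and a blot to compare their amounts. I will spot them on graded 3-aminotriazole up to 200 mM, since the difference may not show on plates without it.

I also have to stop assuming that each deletion can only lose signal, because the first two here gain it. Losses are best measured from the strong prey. I am adding 185–411 to the order as my mapping reference, together with 231–349, which is nearly as good and narrows the region from both sides.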